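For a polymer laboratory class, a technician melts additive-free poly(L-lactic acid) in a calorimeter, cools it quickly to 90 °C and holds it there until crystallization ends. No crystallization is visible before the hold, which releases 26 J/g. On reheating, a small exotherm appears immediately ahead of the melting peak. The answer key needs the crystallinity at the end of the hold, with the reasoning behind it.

Divide by the α′ melting enthalpy at 90 °C, as the usual temperature rule indicates. That rule can fail when polyethylene glycol lets α grow below 100 °C, but this polymer contains no additives. It forms α′ during the hold, and the later exotherm is the expected conversion to α.

A crystalline fraction X releases H = XΔhα′ as it forms, so X = H/Δhα′. With T in °C, Δhα′ = 20.9 + 0.74T − 0.0011T², which is 78.6 J/g here. The answer is 26/78.6, or 33%, quoted together with this calibration.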